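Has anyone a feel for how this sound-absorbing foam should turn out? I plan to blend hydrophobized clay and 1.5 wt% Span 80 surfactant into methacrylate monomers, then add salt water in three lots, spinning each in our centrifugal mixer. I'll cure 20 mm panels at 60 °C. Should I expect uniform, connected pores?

Your particles will be sitting in surfactant before any droplets exist. Whenever one stabilizer can coat another, it may change the very surface properties that made the other useful.

Your clay could thus lose its grip on the droplets, giving separation or coarse voids, and you might discard a good clay. Hydroxyapatite emulsions can fail after such premixing, probably through altered wettability, but reports are mixed and clay needs its own test.

Try withholding the Span 80 until just before the third lot of water, adding it in an equal mass of reserved monomer. Waiting until all the water is in can leave closed cells, which absorb sound poorly. Shake each lot in, because spinning that suits surfactant alone may fail with particles. Run all three timings at 1.5 wt%, watch for separation, and confirm connecting holes by electron microscopy before casting panels.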